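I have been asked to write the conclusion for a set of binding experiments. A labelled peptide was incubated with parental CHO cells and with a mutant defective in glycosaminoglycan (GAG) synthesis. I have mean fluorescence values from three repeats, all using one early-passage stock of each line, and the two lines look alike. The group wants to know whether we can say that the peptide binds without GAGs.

A culture's mean signal averages over whichever cells are in it, and even a young mutant stock can hold heparan sulfate (HS) producers that take over within weeks. If a fraction f binds like the parent, I see only (1 − f) times the true difference. At f = 0.9, that leaves a tenth. Our repeats share a stock, so their agreement cannot reassure me.

What I need most is a cell-by-cell phenotype on the day of binding. I will rest trypsinised cells in medium for an hour, then stain both lines with the anti-HS antibody 10E4, including a viability dye and a secondary-only control. The flow histograms will let me estimate f.

If the mutant is mixed, I will plate 0.5–1 cell per well, confirm single colonies under the microscope, and stain about twenty clones. Then I will repeat binding on ice with a negative clone and a positive sibling.

Equal binding above background to verified negative and positive cells would support HS independence under our conditions. For now, I must write "inconclusive".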